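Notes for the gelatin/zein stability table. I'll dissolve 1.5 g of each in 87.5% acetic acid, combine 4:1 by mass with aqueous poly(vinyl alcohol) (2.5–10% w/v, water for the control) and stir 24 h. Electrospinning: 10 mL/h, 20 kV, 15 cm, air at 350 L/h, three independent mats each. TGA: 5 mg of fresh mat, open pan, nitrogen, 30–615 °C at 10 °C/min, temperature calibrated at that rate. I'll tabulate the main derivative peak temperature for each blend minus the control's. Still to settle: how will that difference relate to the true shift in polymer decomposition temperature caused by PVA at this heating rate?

Let's follow the material from flask to pan. The proteins spend 24 hours in aqueous acetic acid, where some chain cleavage is possible, but the control gets water in place of PVA solution and sees nearly the same acidity. During spinning, most solvent leaves while the polymers travel together. Fibre that misses the collector costs us yield, with little reason for a change in composition.

The fresh mats could retain different amounts of water and acetic acid, so we should ask where those go. In a 5 mg sample of fine fibres, in an open pan under nitrogen, they leave mostly below roughly 150 °C. The main decomposition comes at roughly 300–340 °C, at least fifteen minutes later. To move that peak, substantial solvent would have to survive this drying, which is unlikely. Different solvent contents will change percentage mass losses and peak heights, but rescaling a derivative curve does not move its maximum.

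Next the polymers decompose, and PVA's own mass loss overlaps that of the proteins. Could it take over the peak? The solvent volume isn't stated, but if we assume a spinnable 20–30% protein solution, PVA makes up roughly 2–11% of the solids. The proteins still dominate. Overlap might move the maximum by a few degrees at the highest loading, which is part of how the blend really decomposes, although it means a small shift would not prove molecular stabilisation of the proteins.

Finally we read the temperature, calibrated at this heating rate and with matched sample masses, and subtract. The difference should match the true PVA-induced shift in the mat's main decomposition temperature at 10 °C/min, within the scatter between mats. We can tabulate it as planned, with no correction for retained solvent.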